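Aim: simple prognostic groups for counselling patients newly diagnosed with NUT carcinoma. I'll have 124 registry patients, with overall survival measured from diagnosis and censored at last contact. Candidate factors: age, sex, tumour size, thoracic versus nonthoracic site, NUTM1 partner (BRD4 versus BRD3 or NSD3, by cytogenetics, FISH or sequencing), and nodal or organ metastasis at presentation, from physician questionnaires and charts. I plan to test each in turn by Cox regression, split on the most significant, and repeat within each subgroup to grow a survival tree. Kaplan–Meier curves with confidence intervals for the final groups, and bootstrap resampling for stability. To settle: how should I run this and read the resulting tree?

Your candidate factors all describe the disease at diagnosis, which suits counselling. The main risk is that repeatedly choosing the best split exaggerates differences, particularly in small subgroups. With such a lethal cancer, most patients should contribute events, so 124 can support a couple of strong splits, though hardly a deep tree.

Patients may also have needed to survive long enough to be registered or have their fusion typed. That would have to differ substantially between groups to reverse large survival differences, which seems unlikely when archived tissue and deceased patients can be included. Compare typed with untyped patients, and use delayed entry if enrolment required being alive.

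Your plan is sound. Fix age and size cutpoints beforehand, use a multiplicity-adjusted stopping rule, require roughly 12 to 15 patients per final group, and stop at about three or four groups. Regrow the whole tree in each bootstrap sample and report how often each split recurs. Give each group's median and one- and two-year survival with intervals and numbers at risk. Read each lower split as applying only within its branch, and remember that an omitted factor may simply overlap with a chosen one. The groups are reasonable counselling guides, with the smallest group's estimate the least certain, pending external validation.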